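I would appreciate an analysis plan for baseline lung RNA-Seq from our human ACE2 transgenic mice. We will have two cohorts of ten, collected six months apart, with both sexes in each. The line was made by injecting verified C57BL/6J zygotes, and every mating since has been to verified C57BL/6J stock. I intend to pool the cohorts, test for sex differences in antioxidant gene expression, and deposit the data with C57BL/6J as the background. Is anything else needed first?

You can go ahead as planned. The background question that comes up with human ACE2 mice concerns the Jackson-derived K18-hACE2 line. Those animals can carry an intact copy of Nnt, a mitochondrial redox gene that is partly deleted in C57BL/6J, probably inherited from their C57BL/6J × SJL/J founders. For that line, and others with mixed origins, I would establish the genotype before pooling anything.

Yours began in verified C57BL/6J zygotes and has only ever been bred to verified C57BL/6J. An intact allele has had no route into the pedigree, so you can assume the deletion without a new PCR or a search of the reads.

Process all twenty libraries through the same quality control and quantification, using one reference and annotation. Fit expression against sex, with cohort as a batch term to account for the separate collections, and examine your antioxidant genes after correcting for multiple testing. Nnt genotype is constant and needs no term in the model. Then deposit the pooled dataset with C57BL/6J as its background.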